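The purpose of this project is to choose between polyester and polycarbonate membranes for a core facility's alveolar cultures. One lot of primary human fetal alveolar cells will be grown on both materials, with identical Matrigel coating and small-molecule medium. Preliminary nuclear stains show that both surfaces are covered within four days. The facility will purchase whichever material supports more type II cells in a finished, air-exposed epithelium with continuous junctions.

Membranes will be ranked on day 21, after 14 days of submersion and seven days of air exposure. Coverage will not trigger the lift. Type II cells mostly accumulate after the surface is covered, and early air exposure limits their numbers, so it could make a suitable membrane look poor. The final week in air allows the established population to mature.

The primary outcome is the type II percentage, defined as 100 × HTII-280+ cells / total nuclei and averaged across fields within each insert. Positive cells per mm² will distinguish real gains from loss of other cells. Junction images and phosphatidylcholine content will be evaluated separately as measures of maturation.

Support for these timings is limited, and they may vary with the substrate. Submerged samples of each material will therefore be counted on days 3, 7, 14, and 21. If either levels off at a different time, the ranking will be confirmed with the lift adjusted accordingly. Each material will also have day 21 controls lifted at confluence or kept submerged, separating the effect of air from that of age.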